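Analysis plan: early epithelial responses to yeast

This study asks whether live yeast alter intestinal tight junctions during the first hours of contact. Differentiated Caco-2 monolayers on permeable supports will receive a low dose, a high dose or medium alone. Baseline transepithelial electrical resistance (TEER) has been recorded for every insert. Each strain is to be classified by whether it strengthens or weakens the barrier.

The primary outcome will be paracellular flux. TEER will only qualify inserts, because yeast elevate it nonspecifically for approximately six hours, which can hide junction opening.

Lucifer Yellow (1 mg/mL) will accompany the apical inoculum. Basal fluorescence, F, will be recorded at time zero and hourly through at least hour seven, with the endpoint fixed by a pilot. Relative flux will equal 100 × (treated F(t) − F(0)) / (control F(t) − F(0)). Results reliably above 100 will indicate leakage, and those below will support tightening. Early null results will be considered inconclusive.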